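A tagged fragment of the yeast prion protein Sup35 is meant to trace aggregates so that variants can be compared. Even at natural levels, however, it can make mutant and normal aggregates the same size, possibly by recruiting proteins that help split them.

Bright pulses are meant to report a leaf's photosynthetic efficiency. Limited evidence suggests that, in cold and strong light, pulsing Arabidopsis more than once an hour lowers that efficiency. Both methods move the baseline, even when applied equally to every sample.

**Exercise**

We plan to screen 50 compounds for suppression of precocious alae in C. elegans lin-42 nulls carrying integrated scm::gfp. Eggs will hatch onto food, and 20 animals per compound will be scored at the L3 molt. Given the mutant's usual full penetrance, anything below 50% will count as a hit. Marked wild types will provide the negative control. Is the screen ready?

**Solution**

Every worm carries a probe, yet the threshold assumes an undisturbed mutant. Because probes can reset the starting value, that assumption needs testing. Like the yeast tracer, this reporter hides a defect, and like the pulses, it imitates a treatment effect. Inactive compounds would score as hits, while wild types would look normal.

The screen must wait, because scm::gfp alone removes precocious alae from nearly all lin-42 nulls. Switch to unmarked mutants scored by DIC, or validate elt-5::his-24::mCherry beside them, comparing both any and complete alae. Set the threshold from solvent-treated mutants of the actual screening strain, and confirm each hit without a reporter.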